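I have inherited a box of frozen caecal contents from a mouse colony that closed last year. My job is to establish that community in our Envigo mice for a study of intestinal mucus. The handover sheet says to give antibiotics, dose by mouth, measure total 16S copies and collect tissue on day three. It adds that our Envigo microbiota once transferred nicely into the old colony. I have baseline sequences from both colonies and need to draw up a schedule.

I must pilot this exact direction before booking any tissue collection. The earlier success ran the other way, and gavage can fail in reverse even after antibiotics, leaving the native community to grow back. I will follow donor-specific and native variants for four weeks, alongside untreated and antibiotics-only mice, using the archived material as my donor reference.

Day three also looks too early. That schedule would suit depleted Jackson females each housed with a live Taconic donor, since they become donor-like in a day or so. Frozen material leaves me with gavage, which takes nearer a week whether it is faecal or caecal. I will dose on two consecutive days, wait at least seven days and verify, because my colonies may behave differently. Even with live donors, I could not count on co-housing to overcome a resistant direction.

I am also dropping total copies as the pass criterion. They bounce back within days in mice given no inoculum at all. I want to see most donor markers present and few native ones left.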